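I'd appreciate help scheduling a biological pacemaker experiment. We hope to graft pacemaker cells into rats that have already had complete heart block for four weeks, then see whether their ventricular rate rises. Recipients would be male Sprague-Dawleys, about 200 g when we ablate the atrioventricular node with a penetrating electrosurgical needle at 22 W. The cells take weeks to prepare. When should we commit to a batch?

Commit once you know you can produce living, stably blocked recipients. In rats like yours, a needle embedded at 20–25 W frequently sticks and causes fatal bleeding. Surface coagulation gives most a block lasting four weeks, with deaths nearer one in ten.

First, make a rounded, polished electrode 0.8 mm across, and rehearse its placement on fresh cadaver hearts.

Next, run a small approved pilot, because outcomes are uneven across laboratories and some get good results with needles. With the rat anesthetized, ventilated and given analgesia, retract the right auricle and find the fat pad beside the aortic root. Lay the electrode between pad and aorta, keeping it off the vessel and out of the muscle. Apply 20 W in coagulation mode for 5 seconds, allowing one repeat if conduction remains after a minute.

Monitor closely for two hours and take electrocardiograms at weeks one, two and four. Keep recording after grafting, since block beyond four weeks isn't established and recovered conduction could mimic a working graft.

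If few pilot animals bleed and most stay blocked, start your cells. Otherwise, adjust the tip or power first.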